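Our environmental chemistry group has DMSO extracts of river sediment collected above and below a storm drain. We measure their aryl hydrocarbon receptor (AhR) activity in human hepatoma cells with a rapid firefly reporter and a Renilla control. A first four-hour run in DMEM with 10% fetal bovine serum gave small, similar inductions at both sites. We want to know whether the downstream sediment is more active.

Firefly output scales with both cell number and receptor activity. Dividing by Renilla removes the first, leaving a ratio R. As a simple model below saturation, vehicle wells give R = v and treated wells give R = v + x, where x comes from the extract. The comparison between sites is then

(v + x downstream)/(v + x upstream).

When v is large, this approaches 1 whatever the sediments contain. DMEM can make v some hundreds of times larger than phosphate-buffered saline (PBS) does, even from a bottle kept in darkness, possibly through tryptophan products. Fetal serum cuts v by an amount that changes between identical runs. Subtracting v leaves its noise behind and cannot restore a response lost to saturation. It follows that v must be reduced at the bench.

1. Seed a 96-well plate in normal medium one day ahead.
2. Prepare extracts in warm calcium- and magnesium-free PBS at equal sediment equivalents, using a pilot series to avoid toxicity and saturation. Hold DMSO at 0.1% everywhere.
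3. Allocate at least three wells each to vehicle, extracts and a known agonist. Duplicate that layout with the antagonist CH-223191 at 10 µM.
4. Draw off the medium, rinse gently with PBS, and add 100 µL of treatment.
5. Incubate for four hours at 37°C, inspect for detachment, aspirate gently and lyse.
6. Calculate fold induction as R divided by mean vehicle R in the same fluid. A drop with antagonist supports AhR dependence, though an incomplete drop does not rule it out.
7. Repeat in pure adult human serum. It also keeps v small, but can alter x enough to reverse a ranking, so state a conclusion for each fluid.
8. Verify hits by CYP1A1 mRNA. Use the serum for CYP1A1 protein or longer exposures, since PBS supplies no nutrients.

The underlying evidence has little replication, so measure your own v in all three fluids on several days, with and without antagonist. Look for a small, constant value that resists further suppression, and regard narrow differences between sites as unresolved.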